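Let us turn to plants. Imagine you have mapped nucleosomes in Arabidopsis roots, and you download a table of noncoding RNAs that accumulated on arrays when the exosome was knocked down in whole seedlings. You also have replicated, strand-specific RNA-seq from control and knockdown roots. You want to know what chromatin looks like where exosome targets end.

Most people would average over every row of the table. But rows that are not targets in roots can contribute a dip that real targets lack. So make each row qualify again. Put your RNA coverage on a scale of ten million mapped reads, add one to both tracks, and divide knockdown by control. Look for a sustained doubling or more. Now draw three curves: everything, those that pass, and those that don't. Describe targets from those that pass. That threshold is borrowed from yeast, so move it a little and see whether your answer holds.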